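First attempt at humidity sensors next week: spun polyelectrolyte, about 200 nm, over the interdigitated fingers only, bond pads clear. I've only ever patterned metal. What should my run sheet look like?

I'd mask the bond pads with tape, spin over everything and peel before baking. Your usual liftoff is a poor fit because spun polymer bridges resist edges, and aqueous processing can dissolve the film. I'm assuming a water-soluble polymer such as sodium polystyrene sulfonate, with pads at least a millimetre from the fingers.

The day before, make about 5 wt% in deionised water, stir overnight and filter at 0.45 µm. Spin blank scraps at 1500, 2500 and 4000 rpm for 60 seconds, bake, then scratch and measure the step. Adjust concentration to get near 200 nm and use speed to fine tune. Record room humidity, since it affects thickness.

On the day, check that the combs are isolated. Clean with acetone, IPA and water, dry, and give them a minute of oxygen plasma so the solution wets. Treat your calibration scraps the same way. Frame the fingers with low-tack dicing tape, covering the pads, then flood the window and spin. Keep the tape edge well back, because a thick bead forms there. Peel slowly, bake at 80 to 100 °C for 10 to 20 minutes, and don't rinse. Inspect for pinholes, and clean any stray film off the pads with a barely damp swab before bonding.

If the pads are too close for tape, coat everything and etch in oxygen plasma with a shadow mask protecting the fingers, though sodium salts can leave residue. For fine features, a peelable parylene stencil is better. If the sensors will meet condensation, choose a crosslinkable formulation.

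Test with about 100 mV AC at 1 kHz, since DC polarises the electrodes. Sealed jars over saturated magnesium chloride, magnesium nitrate and sodium chloride give roughly 33, 53 and 75% RH at 25 °C. Set them up a day ahead, and measure going both up and down to catch hysteresis. Impedance should fall steeply as humidity rises. Include an uncoated chip to reveal substrate leakage.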